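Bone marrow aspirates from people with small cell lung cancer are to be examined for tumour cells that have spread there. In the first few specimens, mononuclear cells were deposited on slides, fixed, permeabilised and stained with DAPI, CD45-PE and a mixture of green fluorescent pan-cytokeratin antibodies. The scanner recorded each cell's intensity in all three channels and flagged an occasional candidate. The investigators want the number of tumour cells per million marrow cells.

A cell is flagged when its signal exceeds a threshold T. With N bound primaries, each carrying dye of total brightness b, detection requires Nb > T. Pooling clones covers more isoforms, but N remains limited by the cytokeratin present. Small cell tumours may have so little that nine cells in ten go unseen.

Now let each primary bind m secondaries of brightness s. The condition becomes approximately Nms > T, so the smallest detectable N falls by a factor of ms/b. We therefore want several bright secondaries on each primary.

Apply unlabelled mouse IgG1 clones CK3-6H5, AE1 and AE3, initially at 5 µg/mL, for 30 minutes. Wash three times, add Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL with CD45-PE and DAPI for 20 minutes, and wash three times again. Since this secondary binds any mouse IgG1, the CD45 antibody must belong to another subclass, as IgG2a clone 5B1 does.

Report 1,000,000 × nucleated, cytokeratin-positive, CD45-negative cells / cells examined. When N is zero, amplification achieves nothing. Support comes from cultured cells in blood, so check recovery by spiking a dim line into marrow.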